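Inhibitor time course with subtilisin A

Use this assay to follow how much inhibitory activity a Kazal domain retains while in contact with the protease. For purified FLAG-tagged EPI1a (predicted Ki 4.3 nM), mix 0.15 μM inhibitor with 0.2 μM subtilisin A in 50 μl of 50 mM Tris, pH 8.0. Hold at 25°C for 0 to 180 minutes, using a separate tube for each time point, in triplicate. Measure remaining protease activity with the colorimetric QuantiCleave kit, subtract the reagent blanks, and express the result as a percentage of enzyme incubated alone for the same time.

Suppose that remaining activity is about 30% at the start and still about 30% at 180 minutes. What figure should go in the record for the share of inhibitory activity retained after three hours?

Let's start with what this kind of assay relies on. It suits tight, one-to-one inhibitors used without a surplus, since spare inhibitor could be digested unnoticed. Does EPI1a meet those conditions? We have 150 nM inhibitor against 200 nM enzyme, both far above the predicted Ki of 4.3 nM. Solving the binding equation gives roughly 140 nM complex and 60 nM free enzyme, matching the observed 30% activity.

That leaves only about 10 nM inhibitor unbound, so we have almost no reserve. Losing a tenth of the inhibitor would raise activity to roughly 36%, and losing half would raise it to about 63%. Saturation therefore cannot be hiding substantial loss.

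We also rely on a fair enzyme reference, and subtilisin can digest itself. However, the enzyme-only tubes age for the same time, and autolysis would have to offset inhibitor loss closely throughout to fake a flat ratio. That is unlikely under these mild conditions.

We have 70% inhibition at both times, so we calculate 70/70 and record approximately 100% of inhibitory activity retained after three hours at 25°C. The 30% is the remaining protease activity.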